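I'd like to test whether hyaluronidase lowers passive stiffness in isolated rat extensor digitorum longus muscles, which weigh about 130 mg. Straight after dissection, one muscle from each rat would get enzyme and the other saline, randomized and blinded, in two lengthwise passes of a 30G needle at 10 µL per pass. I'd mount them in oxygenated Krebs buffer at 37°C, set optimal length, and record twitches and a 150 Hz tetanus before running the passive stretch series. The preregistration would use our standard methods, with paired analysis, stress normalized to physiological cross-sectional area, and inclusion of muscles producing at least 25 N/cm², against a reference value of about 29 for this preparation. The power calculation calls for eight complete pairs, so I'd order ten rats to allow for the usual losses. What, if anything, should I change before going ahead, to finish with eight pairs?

A cutoff of 25 N/cm² is only about 14% below your reference value, and both muscles from a rat have to clear it. Even if each muscle independently passed nine times in ten, ten rats would give you eight pairs only about 70% of the time. So we should ask whether anything here lowers force across the board.

The injections could. Two lengthwise needle passes will cut some fibres, and 20 µL is about 15% of the muscle's volume, forced in under pressure. If you calculate area from the final wet mass, retained fluid lowers the apparent stress further. Unless that 29 came from injected muscles, I'd expect perfectly competent preparations to land near or below your cutoff. Randomizing and injecting saline make the comparison fair, but they can't help either muscle pass an absolute threshold.

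The bath pushes the same way. A 130 mg muscle is thick for something supplied only by diffusion, and at 37°C its core is likely to run short of oxygen. A few contractions soon after mounting may be fine, but deterioration during the stretches could add stiffness of its own. Cooling to about 25°C would reduce that risk, though it would also slow the enzyme and take you away from your standard conditions, so I wouldn't switch without evidence. I'm not worried about 150 Hz, which should give close to maximal force, or about differences between rats, which pairing handles.

Simply buying a few spares is unlikely to rescue this. If injected muscles average 25, half will fail, and ten rats might yield three or four pairs. I'm fairly confident that injection will cost some force, but I can't tell you how much.

So hold the preregistration and the main order, and pilot three or four rats, with one muscle injected with saline and the other left uninjected. Run the full protocol, ending with a repeat tetanus, and cool the bath if even the uninjected muscles fade. Then preregister a cutoff suited to injected muscles, and size the order from the fraction of pairs you expect to meet it.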